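A neutrophil spun through a density gradient releases some of its myeloperoxidase. Blood analysers that recognise white cells by this enzyme can then call it a monocyte, so the handling itself lowers the reported neutrophil count.

Likewise, probes that bind T-cell receptors can find fewer vaccine-induced cells in a tumor than a cytokine assay does, probably because impaired cells bind them poorly. In both cases, altered cells slip out of their own category.

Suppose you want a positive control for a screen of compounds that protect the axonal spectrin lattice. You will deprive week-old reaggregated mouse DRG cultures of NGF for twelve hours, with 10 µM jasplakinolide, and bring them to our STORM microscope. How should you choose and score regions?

If spectrin both locates a region and supplies its score, the worst regions can escape inspection. Spectrin would be your myeloperoxidase, and bare axon your missed neutrophil, making the control look too good.

Which treatment removes the stain has to be learned by observation. Withdrawal disorders spectrin without reducing coverage. This dose of jasplakinolide preserves order in most regions but empties some stretches, for unknown reasons.

We therefore ask you to co-stain βIII-tubulin and choose axons in that channel alone. Use unbundled distal axons, from about 3 mm out, because proximal ones appear poorly periodic even when healthy. Include drug-only and vehicle wells with NGF. Report the spectrin-positive fraction of tubulin length from widefield images, and report STORM periodicity separately.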